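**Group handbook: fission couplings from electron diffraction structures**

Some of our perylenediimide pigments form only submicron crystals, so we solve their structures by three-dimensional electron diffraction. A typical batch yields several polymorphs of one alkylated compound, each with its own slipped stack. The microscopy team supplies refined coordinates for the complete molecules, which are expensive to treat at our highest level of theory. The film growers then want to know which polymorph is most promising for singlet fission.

1. Inspect each dimer with its chains intact, adding any missing hydrogens. Look for atoms near the partner's π core, especially at long-axis slips of about 2.7–3.2 Å with short-axis slips near 0.4 Å. These contacts can change the coupling up to about twofold while barely affecting excitation energies.

2. Keep each contacting chain through the atoms that make contact, and at least to ethyl. Preserve its orientation and the crystal slips and spacing. This choice matters most, because hydrogen and methyl both remove the contact and can agree while misranking polymorphs. The error runs in either direction, so it cannot be scaled away. Without contacts, hydrogen gives approximate couplings.

3. Compute the monomer's ground, excited singlet, triplet, cation and anion states, starting with CASSCF(8,8). These supply the dimer configurations.

4. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, since this typically raises the coupling about tenfold. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial (i) and final (f) states. Check both exciton combinations, because the dark one may couple much more strongly.

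5. For every packing with contacts, compare capped and full-substituent couplings at one affordable level. Lengthen the cap until they agree, then reuse that model. This check is needed because the ethyl rule rests on limited calculations and the contact explanation is inferred from geometry. Test branched chains and aryl groups separately.

6. Rank polymorphs only when their difference clearly exceeds the remaining truncation error, since smaller gaps may come from the model. For rates, compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation, k is Boltzmann's constant and T is temperature. A twofold coupling error becomes fourfold here.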